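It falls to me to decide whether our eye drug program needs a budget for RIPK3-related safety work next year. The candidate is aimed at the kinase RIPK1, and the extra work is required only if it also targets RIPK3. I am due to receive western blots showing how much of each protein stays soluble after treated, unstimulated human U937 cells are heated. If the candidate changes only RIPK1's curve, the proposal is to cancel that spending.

Cancelling requires a test that would have caught RIPK3 binding. Would these blots catch it? They miss GSK′872, a standard inhibitor that binds purified RIPK3 kinase domain but yields no detectable shift at 20 µM in unstimulated U937. Our candidate could therefore hit both kinases and still deliver exactly the picture everyone hopes for. A good RIPK1 shift would not vouch for the RIPK3 measurement.

I will request two small experiments before touching the budget. The first is a fluorescence melt of the human RIPK3 kinase domain, using 6.5 µg per 25 µl with SYPRO Orange dye, warmed at 1 °C per minute between 25 and 80 °C. It should include vehicle, GSK′872 at 30 µM, and our candidate in threefold steps from a 30 µM top dose. The second is a RIPK3 activity assay with the same reference inhibitor.

These speak only to protein outside cells, but they give me a negative I can interpret. I will release the money if the candidate neither shifts nor inhibits while GSK′872 does both. Until then, the safety work stays funded.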